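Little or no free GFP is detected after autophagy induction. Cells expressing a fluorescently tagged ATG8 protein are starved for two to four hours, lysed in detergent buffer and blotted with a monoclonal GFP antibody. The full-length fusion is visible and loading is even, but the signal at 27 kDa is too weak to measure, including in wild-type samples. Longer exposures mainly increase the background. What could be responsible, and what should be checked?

The likeliest cause depends on the organism. In mammalian cells, free GFP is often degraded as quickly as it forms, because starvation makes lysosomes more acidic. In yeast, GFP is stable in the vacuole and should be obvious by four hours, so suspect extraction or induction first.

The quickest check is to blot lysate from cells expressing GFP alone beside your samples, and to image fed and starved cells. A weak control band points to detection. Vacuolar GFP or plentiful puncta with a good control band points to extraction or fragment turnover, while unchanged fluorescence suggests poor induction.

- If the cells are mammalian, try a low, non-saturating dose of chloroquine, starting around 10 µM, to preserve the fragment. Titrate it, because complete lysosomal inhibition prevents cleavage too.
- If they are yeast, detergent alone extracts poorly. Harvest into 10% TCA, wash with acetone and bead-beat in SDS sample buffer. Also check that the strain is not a pep4 mutant, as these cannot release GFP efficiently.
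- Starvation may be incomplete or too short. Wash actively growing cells two or three times, then use EBSS for mammalian cells or medium lacking both ammonium sulfate and amino acids for yeast. Sample at 0, 2, 4 and 8 hours, with 250 nM Torin 1 or 200 ng/mL rapamycin, respectively, as a positive control.
- The fragment may be passing through the membrane. Use a 12% gel, 0.2 µm PVDF, 20% methanol and a shorter transfer. A second membrane behind the first will reveal any loss.
- The monoclonal may recognise the processed fragment poorly, even if it detects intact GFP. Try a polyclonal, and image the lower part of the membrane separately from the bright fusion band.
- If the tag is tandem RFP-GFP, the pair may be released intact with no free GFP, as can happen in Dictyostelium treated with NH4Cl. Look near 54 kDa for a band that reacts with GFP and RFP antibodies but not ATG8. If it weakens in autophagy-deficient cells, score it as the cleavage product.

If no cleavage band is measurable, switch to LC3-II turnover with and without bafilomycin A1 or Halo-LC3 processing in mammalian cells, or the Pho8Δ60 assay in yeast.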